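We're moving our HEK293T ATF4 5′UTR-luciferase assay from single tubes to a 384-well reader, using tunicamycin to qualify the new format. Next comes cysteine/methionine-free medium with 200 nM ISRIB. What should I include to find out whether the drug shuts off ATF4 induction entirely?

A quick plate read could say "entirely" while induced ATF4 remains. In these starved cells, ISRIB erases the reporter's small rise but only partly lowers the native protein. Qualifying with tunicamycin misses this, since both are blocked there.

Add larger wells for an endogenous ATF4 Western at your intended endpoint: fed, starved and tunicamycin-treated, each with and without ISRIB. The tunicamycin pair checks drug activity. Westerns show the remainder, though they aren't proven better on matched samples. Claim full shutoff only if the starvation band falls to the fed level.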